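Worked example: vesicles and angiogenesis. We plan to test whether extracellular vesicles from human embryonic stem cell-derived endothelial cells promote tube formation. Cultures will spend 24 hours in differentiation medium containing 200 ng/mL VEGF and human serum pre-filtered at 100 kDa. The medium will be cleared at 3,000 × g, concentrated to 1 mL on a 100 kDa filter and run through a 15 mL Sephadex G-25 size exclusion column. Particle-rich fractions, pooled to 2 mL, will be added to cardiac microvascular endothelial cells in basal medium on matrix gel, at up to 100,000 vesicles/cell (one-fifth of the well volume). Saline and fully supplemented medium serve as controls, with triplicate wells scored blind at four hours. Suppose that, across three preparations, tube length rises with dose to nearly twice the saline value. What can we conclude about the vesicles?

Let's put the vesicles and the VEGF side by side and follow both, since either could lengthen tubes. We start with 200 ng/mL of VEGF, a dimer of roughly 40 kDa. Much of it can pass a 100 kDa filter, but passing freely only leaves its concentration unchanged. Without washing, our 1 mL of retentate still holds about 200 ng, less whatever the cells consumed, and more if the membrane partly retains it.

Everything then depends on the column. Sephadex G-25 is a desalting resin that excludes proteins above roughly 5 kDa. VEGF and vesicles are both far above that limit, so they emerge together in the void volume, along with residual serum proteins. Pre-filtering the serum reduces its particles but does nothing about the added VEGF.

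Pooling into 2 mL gives us roughly 100 ng/mL, and making that one-fifth of the well gives roughly 20 ng/mL at the top dose. Endothelial cells respond at around 1–10 ng/mL. Could the VEGF have run out during conditioning? We would need to lose well over 90% to fall below that range, which we cannot expect in 24 hours from such a large excess. The carried-over VEGF also rises in step with vesicle dose and recurs in every preparation. Neither saline nor supplemented medium distinguishes the two.

We can conclude that the preparation promotes tube formation, but we cannot credit the vesicles, because VEGF alone could plausibly give the whole near-doubling. We should switch to a resin that separates proteins from vesicles, such as Sepharose CL-2B or CL-6B, and measure VEGF in the pool. We should also test unconditioned medium processed identically, and check whether the activity survives VEGF neutralisation and disappears when vesicles are removed.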